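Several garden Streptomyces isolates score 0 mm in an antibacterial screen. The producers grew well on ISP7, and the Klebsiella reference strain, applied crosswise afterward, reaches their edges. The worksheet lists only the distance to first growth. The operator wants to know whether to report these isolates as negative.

Inspect the rest of each streak first, because inhibition can occur beyond healthy growth, where a gap measurement never looks. Compare the full line with an evenly grown, matched control lacking the producer. Record where each thin or empty stretch begins and ends, subtract to obtain lengths, and total the two kinds separately. If distant growth is poorer, retain the isolate and repeat with fresh, evenly swabbed inoculum, since a depleted loop can mimic this. Report a negative for these conditions only when the whole line matches the control.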